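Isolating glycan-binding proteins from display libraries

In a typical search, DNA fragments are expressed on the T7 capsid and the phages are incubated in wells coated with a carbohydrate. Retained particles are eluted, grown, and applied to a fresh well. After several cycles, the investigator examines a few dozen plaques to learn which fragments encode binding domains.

The number of cycles should be calculated from the rarity of the desired clone. If its fraction is f, its odds are f/(1−f), and each cycle multiplies those odds by a net factor E. Hence n = log(target odds / starting odds) / log(E).

For carbohydrate binders, E may be only 10–15 despite multivalent display and elution with sugar. A clone then reaches an easily sampled 10% in about three cycles from 10⁻⁴, five from 10⁻⁶, and six or seven from 10⁻⁸. Eight is a sensible allowance for rare clones. Stopping at the conventional three to preserve diversity leaves them present but effectively invisible to plaque picking.

Because these values of E are not well established across ligands, investigators should calibrate them by following known dilutions of a binder in insertless phage with plaque PCR. Higher enrichment or deep sequencing permits fewer cycles. Long selections do sacrifice diversity and cannot save outcompeted clones, so every pool should be archived. Recurring sequences remain candidates until their purified proteins are shown to bind.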